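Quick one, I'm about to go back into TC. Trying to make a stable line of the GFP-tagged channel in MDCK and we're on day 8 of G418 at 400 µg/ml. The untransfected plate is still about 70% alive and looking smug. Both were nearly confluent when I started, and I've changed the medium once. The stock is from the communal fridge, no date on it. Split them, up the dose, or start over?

Start over with fresh G418. Confluence is the likeliest problem, since G418 kills dividing cells best, but 400 µg/ml is also low for MDCK and that stock is an unknown. You can probably keep your transfectants:

- Split both plates about 1:10 today into 800 µg/ml active G418, from a new or trusted stock. Freeze the leftover transfected cells.
- Change the medium every 2 to 3 days and keep them below about 50% confluence.
- Alongside, run a kill curve on sparse parental cells at 0, 200, 400, 600, 800 and 1,200 µg/ml. Use the lowest dose that kills everything in 7 to 10 days.

Expect colonies in about two weeks. If none are green, retransfect and split sparsely into selection at 48 hours.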